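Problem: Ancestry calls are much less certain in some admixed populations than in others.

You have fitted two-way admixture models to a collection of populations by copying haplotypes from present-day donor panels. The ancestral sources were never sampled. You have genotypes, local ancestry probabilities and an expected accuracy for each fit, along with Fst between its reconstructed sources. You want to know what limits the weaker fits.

A copying model can tell two sources apart only through their donors. If every panel is about equally related to both, even very divergent sources blur together. Across real populations, source Fst may therefore show almost no relationship with expected accuracy.

Measure the panel contrast, Rst. Rebuild sources a and b from each segment's most probable ancestry, dropping fits with almost no minor ancestry. Estimate Fst (F) between each source and every panel p, using Weir–Cockerham with site-specific sample counts and summing numerators and denominators before dividing. Then calculate:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Low accuracy with low Rst suggests inadequate donors, especially if source Fst is substantial. Low accuracy with high Rst suggests old admixture or a tiny minor contribution.

No cutoff is established, so rank fits with comparable panels. Rst is a modest indicator with limited evidence behind it. Poor panels can also make a fit overconfident, which you can test by simulating admixture with the true sources withheld from the donors.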